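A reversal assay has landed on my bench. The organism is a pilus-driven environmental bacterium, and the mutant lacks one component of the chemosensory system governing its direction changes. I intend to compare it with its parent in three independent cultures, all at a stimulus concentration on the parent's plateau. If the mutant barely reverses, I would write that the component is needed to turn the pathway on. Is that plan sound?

It is not, because replicating one dose cannot distinguish too little signal from too much. In Myxococcus xanthus, a mutant without the FrzE receiver brake outdoes wild type at low stimulus and stops reversing at high stimulus. My design would call that inhibitor an essential activator. I cannot assume the same collapse or threshold in my organism, but checking costs little.

I will add a pathway null and test all three strains unstimulated and at roughly a quarter, half and all of the parent's saturating concentration. The low end matters most, since that is where a missing brake shows itself as extra reversals.

Next comes scoring. Stalled cells cannot reverse, so I must verify movement at each dose. Pili also cause stick-slip jerks that resemble reversals. In Myxococcus, a workable filter is to take frames 15 seconds apart for at least 10 minutes per cell and require a FrzS-YFP pole switch. I will adapt that with a suitable polar marker, remembering that rapid or incomplete switches could escape it.

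Further genetics can wait for evidence that the response turns downward. Given that evidence, I could use a hyperactive receptor without stimulant as a second, fixed level of drive. My first attempt at recovering reversals would be to remove a dispensable positive regulator and rerun the doses. Success would be consistent with too much signal, though it would not settle the mechanism.

I will fix my interpretation now. A curve that stays low or levels off beneath the parent favors a lost positive component, except that high basal signaling would mean reducing it and testing again. A curve that exceeds the parent and never dips under it means an ordinary inhibitor across those doses. If it starts above and then collapses, I will present every dose and strike my sentence about turning the pathway on.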